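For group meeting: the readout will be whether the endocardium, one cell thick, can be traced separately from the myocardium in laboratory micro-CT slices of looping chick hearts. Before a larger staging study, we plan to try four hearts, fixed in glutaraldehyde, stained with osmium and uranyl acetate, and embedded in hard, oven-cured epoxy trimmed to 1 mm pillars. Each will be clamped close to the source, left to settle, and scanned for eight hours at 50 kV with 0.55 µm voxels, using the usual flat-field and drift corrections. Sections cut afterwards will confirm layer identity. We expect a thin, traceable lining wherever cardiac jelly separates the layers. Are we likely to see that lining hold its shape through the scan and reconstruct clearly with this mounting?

Let's start with what has to show up. With 0.55 µm voxels, the real resolution will probably be one to two microns. Endocardial cells are a few microns thick at their nuclei and can be under a micron between them, so some stretches will be blurred. But you want to trace the sheet, and a sheet thinner than the resolution can still be visible if it has contrast and space around it. Osmium and uranium should make the cells much more absorbing than the sparse, resin-filled jelly, and a millimetre of epoxy will pass plenty of the beam at 50 kV.

Could it move enough over eight hours to smear away? In liquid or soft gel I'd worry about sagging or drying, but here cured resin supports it on both sides. The jelly may shrink during dehydration, though that is over before scanning, and you're only expecting separation where a gap remains.

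Then there's warmth from the source. Epoxy expands by roughly 60 parts per million per degree, so that's 0.06 µm per degree across the pillar, or about 0.2 µm along three free millimetres. Settling should take up most of that, and drift correction deals with the remaining bulk movement. It wouldn't fix the resin warping or bubbling under irradiation, but that is chiefly a problem at synchrotron intensities. A laboratory tube delivers dose orders of magnitude more slowly, and hard, crosslinked epoxy is very tolerant of it.

Now, could you see a convincing line that isn't endocardium? An edge fringe or a motion ghost could run alongside the myocardium. Either would closely copy that boundary, though, whereas the real lining follows its own course around the lumen, with nuclear bulges. Your sections will tell those apart, and will also show whether any missing stretch is torn, pressed against the wall or just too faint.

So yes, I'd expect the lining to hold its shape and be traceable where jelly separates the layers, if fainter at its thinnest. Scan the four hearts as planned.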